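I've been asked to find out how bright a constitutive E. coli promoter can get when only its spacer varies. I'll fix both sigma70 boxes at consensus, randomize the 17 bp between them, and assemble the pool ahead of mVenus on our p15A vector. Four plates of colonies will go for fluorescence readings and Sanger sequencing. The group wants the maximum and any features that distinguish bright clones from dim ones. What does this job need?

These colonies will be a skewed sample, with most carrying the extended −10 motif. Bright and dim clones share that enrichment, so comparing them would hide it. I can't count on weaker translation for protection either.

I'll clone the same pool without boxes and build a 15 bp spacer library, matching DNA amounts and competent cells. Then I'll compare colony counts, and check motif frequencies at each position against both controls and chance. If only my main library is skewed, I'll treat it as selected and report its brightest clone as a lower bound on the maximum.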